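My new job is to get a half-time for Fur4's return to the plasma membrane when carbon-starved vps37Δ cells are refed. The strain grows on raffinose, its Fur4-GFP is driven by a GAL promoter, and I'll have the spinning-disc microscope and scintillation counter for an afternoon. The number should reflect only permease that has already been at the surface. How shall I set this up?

Somehow I have to keep newcomers out of the count, and whatever does that will be acting during the very journey I'm timing. If it affects the cell broadly, I can't assume that it leaves the journey alone. I could get a perfectly defined pool of protein that no longer behaves normally.

My habit would be to add cycloheximide with the glucose. But that is known to prevent detectable Fur4 recycling in this very mutant, although the reason isn't known. The fluorescence would stay inside, uptake wouldn't recover, and I'd have no curve to fit. I might even decide that I'd been given the wrong strain, since wild type also fails to bring the permease back.

So I'll let glucose repression define the old pool, and keep the drug out of the flask that supplies my half-time. That means 90 minutes of galactose, 20 minutes of glucose, and a baseline uptake reading. Then comes roughly an hour without carbon, until the cell outlines have gone dark. I'll split the culture, refeed both halves, and give just one of them 0.1 mg/ml cycloheximide to show what no return looks like. I'll take images and uptake readings at 3, 10, 30 and 60 minutes, convert uptake to a percentage of baseline, and estimate the half-time from the untreated curve.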